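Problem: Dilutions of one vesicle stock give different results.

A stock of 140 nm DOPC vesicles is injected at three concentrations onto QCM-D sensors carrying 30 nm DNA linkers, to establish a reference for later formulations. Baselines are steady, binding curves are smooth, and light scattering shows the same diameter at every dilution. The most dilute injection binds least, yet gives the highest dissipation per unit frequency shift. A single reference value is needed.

Likely cause: This is normal for tethered vesicles. Although |Δf| is proportional to the number bound, neighbors interact through the liquid, and ΔD increases only as about the 0.85 power of that number. Halving the amount bound thus raises ΔD/|Δf| by roughly a tenth. Further dilution will not reveal a plateau, and the linear extrapolation used for directly adsorbed particles gives a window-dependent intercept.

Remedy: Reanalyze the existing traces as ΔD = a|Δf|^0.85. Using one overtone and normalization, rezero each trace just ahead of vesicle binding. Retain the binding phase above noise and drift, and bin it so that the final readings do not dominate. Check for a log–log slope close to 0.85, then obtain ln a by averaging ln ΔD − 0.85 ln |Δf|. The dilutions should now agree, including over their overlapping range. Use a as the reference, noting its exponent, units and range.

If disagreement persists: Look for baseline offsets or changes in buffer or linker. When slopes truly differ, prefactors cannot be compared, so read ΔD at an identical |Δf|.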